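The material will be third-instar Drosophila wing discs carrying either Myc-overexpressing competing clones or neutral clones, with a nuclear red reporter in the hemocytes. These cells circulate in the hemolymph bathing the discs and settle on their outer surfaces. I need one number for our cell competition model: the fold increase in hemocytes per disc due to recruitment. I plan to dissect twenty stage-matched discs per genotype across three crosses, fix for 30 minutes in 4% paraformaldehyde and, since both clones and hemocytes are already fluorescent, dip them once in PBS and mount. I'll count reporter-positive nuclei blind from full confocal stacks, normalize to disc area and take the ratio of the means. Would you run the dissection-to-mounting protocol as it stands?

Let's follow a disc through it. Thirty minutes in paraformaldehyde should leave ordinary fluorescent proteins readable, and with no antibodies there's nothing to wash out for staining purposes. Nuclear labelling and full stacks let you separate clustered cells on both surfaces, while blinding, stage matching and area normalization cover the obvious counting biases.

But the usual disc protocol does something else along the way. All those solution changes also knock off loosely associated cells, so the hemocytes left at the end tend to be the firmly attached ones. You've dropped the washes because you don't need staining, and the cells you're counting also float in the fluid around the disc. Opening the larva releases them into the dissection drop, where they can settle on the tissue. Whatever is there when the fixative arrives may be crosslinked in place, and one dip afterwards is unlikely to remove it. Those nuclei will look just like recruited ones.

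Would the neutral clones take care of that? They might if you wanted a difference and the carryover were equal, but an added background doesn't cancel in a ratio. Suppose, purely for illustration, that the true counts were thirty and ten. Add twenty bystanders to each and a threefold increase becomes fifty over thirty, or about 1.7-fold. And if the Myc larvae have more circulating hemocytes, you could see an increase with no local recruitment at all. Dividing by area won't fix either problem, and twenty discs would just estimate the biased number more precisely.

Could you exclude them in the stacks? Not reliably, because recruited cells can sit on the outer surface too. That also argues against harsh washing, which could strip the cells you want. I don't know how large the carryover is, but nothing in the plan limits it, and the size of this ratio is your whole result.

So I'd change the protocol by giving each disc a few gentle, timed transfers through fresh PBS immediately after dissection and before fixation, identically for both genotypes. Set the number on a few live discs of each genotype, choosing the point where loose cells stop coming off and the count levels out. Then fix, mount and count as you planned.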